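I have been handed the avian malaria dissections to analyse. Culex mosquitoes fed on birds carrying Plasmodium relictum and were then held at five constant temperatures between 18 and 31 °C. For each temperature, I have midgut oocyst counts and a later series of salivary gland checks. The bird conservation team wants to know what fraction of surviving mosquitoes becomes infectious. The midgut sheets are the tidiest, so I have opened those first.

These only tell me that infection took hold. In laboratory falciparum malaria, most established infections never reach the glands at 30 °C, so I need a separate probability for that step. At each temperature, I will divide plateau gland prevalence by oocyst prevalence to estimate this conversion, carrying both uncertainties. The eventual infectious fraction is then establishment times conversion. I must confirm that gland prevalence has stopped rising, or I could mistake delay for failure. Our bird parasite may tolerate heat differently, so its conversion must come from our own dissections.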